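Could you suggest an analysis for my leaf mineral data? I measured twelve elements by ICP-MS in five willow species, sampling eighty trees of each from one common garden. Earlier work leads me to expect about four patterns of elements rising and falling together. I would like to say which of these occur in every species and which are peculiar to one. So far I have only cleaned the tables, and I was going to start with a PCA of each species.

I would put all five species into one model, a common and cluster-specific simultaneous component analysis. Five separate PCAs would each chase their own noise, and rotation can blend general patterns with local ones. Even rotated for maximal agreement, an exactly shared component may miss the usual Tucker congruence of .95 about half the time. The more useful question is how much fit you give up by making loadings identical.

1. Center and scale each element within species. With only five species, let each be its own cluster. If you had dozens, you would choose a cluster count by a scree test on all-specific models, then alternate refitting with moving species to their best cluster, keeping the best of 25 random partitions and one all-specific start.

2. Use Q = 4 components, and try the next most plausible total too. Your prior knowledge matters because scree plots tend to undercount.

3. Write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with Q−s common loading columns in C, s species-specific columns in Bᵢ, and uncorrelated, unit-variance scores Fᵢ.

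4. Start C from a pooled PCA and each Bᵢ from that species' residuals.

5. Take the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ and set Fᵢ = √80·UVᵀ. Regress the stacked data on the common scores to renew C, and each species' data on its specific scores to renew Bᵢ. Repeat until the fit stops changing.

6. Do this for s = 0 through Q, plotting R(s) = 1 − residual sum of squares / total sum of squares. Pick the largest [R(s)−R(s−1)]/[R(s+1)−R(s)]. Look at the plot as well, since the ratio can never choose all shared or none shared.

7. Rotate C and each Bᵢ separately, and report C as your shared patterns once different starts agree and you have examined adjacent values of s.

Similar specific patterns can pass as common, and the model allows no correlation between common and specific scores. Its reliability with so few species is unknown, so try it on simulated tables like yours.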